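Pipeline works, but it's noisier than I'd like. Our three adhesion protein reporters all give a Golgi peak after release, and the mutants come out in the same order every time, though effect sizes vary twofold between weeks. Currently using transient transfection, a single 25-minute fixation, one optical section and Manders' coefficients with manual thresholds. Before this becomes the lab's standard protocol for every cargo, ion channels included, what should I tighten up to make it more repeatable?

Replace the single 25-minute fixation first. One time point confounds speed with peak height, so small timing shifts change the effect size, and ion channels may take hours. Pilot each cargo at 0, 10, 20, 30, 45, 60, 120 and 240 minutes, then keep four or five points spanning its rise and fall. Use prewarmed release medium and a 37°C block, since export is very temperature sensitive.

Next, replace manual Manders' with the fraction of background-subtracted cellular cargo inside a Golgi mask, generated automatically from the marker channel alone. Collect unsaturated z-stacks, because one section samples the Golgi unevenly. Try automated masks on your existing images first to see how much noise comes from thresholding.

Then control expression by fixing seeding density, DNA amount and time since transfection, and analysing only cells within a preset, modest intensity range. Stable or inducible lines are worthwhile for frequently used cargoes if variability persists.

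For channels, keep subunit ratios constant and add a surface readout, as slow cargo may never peak in the Golgi. Faster cargo may not either: in HEK293 cells, GluN1/GluN2A NMDA receptors can reach the surface within an hour without detectable Golgi accumulation. This may not hold in every setup, so check both readouts for each wild-type subunit combination. If only surface signal rises, compare mutants by surface staining, since a Golgi score could make normal and retained channels look alike.

Your consistent mutant ranking suggests the assay is sound for your adhesion reporters. Include matched wild type, an unreleased control and one reference cargo in every run, and compare mutants with that day's wild type. Before adopting the protocol, run it in three separate weeks with about 30 cells per condition, treating each week as one replicate.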